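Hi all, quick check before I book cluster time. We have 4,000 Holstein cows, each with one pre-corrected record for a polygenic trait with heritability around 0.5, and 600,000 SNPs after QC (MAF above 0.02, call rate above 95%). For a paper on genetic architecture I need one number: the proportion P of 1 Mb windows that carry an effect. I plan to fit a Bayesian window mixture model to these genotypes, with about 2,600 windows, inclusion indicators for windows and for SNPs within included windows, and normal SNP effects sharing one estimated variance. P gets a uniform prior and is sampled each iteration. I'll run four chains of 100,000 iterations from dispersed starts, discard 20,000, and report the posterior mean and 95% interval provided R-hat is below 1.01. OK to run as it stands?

Four thousand records at a heritability near 0.5 should carry ample information about total genetic variance, so lack of signal is not the main concern. The QC thresholds are conventional, and although rare causal variants may be poorly tagged, 600,000 SNPs cover common Holstein haplotypes well. Indicator models can mix slowly, but four dispersed chains and a strict R-hat threshold are a reasonable guard.

Agreement among chains, however, only suggests that they have found the same posterior. The paper needs that posterior to follow the true proportion of causal windows, and nothing in the plan tests this. Similar genetic variance can come from fewer windows with larger effects, more windows with smaller effects, or different numbers of SNPs within each window. When most effects are individually undetectable, the model separates these possibilities largely through the assumed shape of the effect distribution. With one shared normal variance, a few large loci could inflate that variance and push many small effects into the null class. Meanwhile, Holstein linkage disequilibrium and family structure extend beyond 1 Mb, so one window can stand in for several, or several for one.

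A uniform prior resolves neither problem. If the data were merely uninformative, a wide interval would reveal it. The more damaging risk is a narrow, well converged interval whose position is set by the model's assumptions. The real phenotypes cannot readily expose that, because their P is unknown, but phenotypes simulated on the same 4,000 genotypes can, at the cost of computing time alone.

The analysis should therefore not run as it stands. Confidence is high that convergence is an insufficient criterion, although the size and direction of any bias are unknown. The first booking should go to a recovery test at heritability 0.5, with illustrative true P values of 0.05, 0.2, 0.5 and 1, a few replicates each under normal and heavy-tailed effects, and the causal SNPs withheld from the fitted panel. P should be reported as a property of the trait only if the unchanged pipeline separates those values with reasonable interval coverage, and otherwise only as a model-dependent inclusion rate.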